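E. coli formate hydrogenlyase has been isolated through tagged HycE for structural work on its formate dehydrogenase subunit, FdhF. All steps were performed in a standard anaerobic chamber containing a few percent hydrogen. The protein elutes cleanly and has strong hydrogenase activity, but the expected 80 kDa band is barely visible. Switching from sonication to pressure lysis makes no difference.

Suspect the chamber atmosphere. Conditions that protect the cofactors need not preserve subunit contacts, and purification under hydrogen leaves almost no FdhF attached. Continue growing cells fermentatively, but repeat the preparation in air from lysis through final sample preparation. Expect partial FdhF occupancy, a damaged [NiFe] site and roughly 20-fold lower hydrogen uptake. Support for this remedy is limited, so verify co-elution of the band with the Hyc subunits and identify it by mass spectrometry. Label any contacts as those of air-exposed protein, and reserve anaerobic material for activity work.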